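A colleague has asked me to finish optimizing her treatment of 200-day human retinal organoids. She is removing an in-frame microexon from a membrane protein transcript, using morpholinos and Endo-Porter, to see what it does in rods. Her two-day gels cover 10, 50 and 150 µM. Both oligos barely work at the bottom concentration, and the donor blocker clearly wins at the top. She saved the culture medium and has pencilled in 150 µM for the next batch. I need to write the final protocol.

What do her gels actually settle? They rank the oligos, so I'll take the donor blocker. They can't tell me what 10 µM eventually achieves, because two days is very early for mature retinal tissue. Skipping there can keep growing through the first month, perhaps because uptake and transcript replacement are sluggish while the morpholino persists.

Can we afford 150 µM? I doubt it. Injury becomes a concern at about 25 µM, and sick rods would spoil any phenotype. I'll assay lactate dehydrogenase in her saved medium, repeat on fresh samples if storage has compromised it, and choose a concentration that looks like untreated tissue. That probably means 10 µM.

Then where will the skipping come from? It should come from duration and repetition, which are the heart of this protocol. My planning figures for week four are one transcript in three after a lone dose, and more than one in two after four weekly doses. They aren't well established across exons or cell lines, so I'll run both schedules and sample at weeks one, two, three and four. Each schedule gets its own control oligo group, and all dishes share a written feeding timetable so that I know how long the lone dose stayed in the well.

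How will I score it? Band quantities go into 100 × skipped / (skipped + full-length), always beside equally old controls to account for developmental drift. I'll cross-check with qPCR for exon-containing and total transcript. With near-complete starting inclusion and a stable total, the percentage drop should approximate the gel value.

What if it isn't enough? I'll prolong the run or add another dose before touching the concentration. A maximum at the final harvest would leave the true peak unlocated.

When do we look at rods? We should wait until week four or beyond, since structural changes can emerge late. I'll quantify the protein then and include a whole-gene knockdown, because preserving the reading frame doesn't guarantee normal abundance.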